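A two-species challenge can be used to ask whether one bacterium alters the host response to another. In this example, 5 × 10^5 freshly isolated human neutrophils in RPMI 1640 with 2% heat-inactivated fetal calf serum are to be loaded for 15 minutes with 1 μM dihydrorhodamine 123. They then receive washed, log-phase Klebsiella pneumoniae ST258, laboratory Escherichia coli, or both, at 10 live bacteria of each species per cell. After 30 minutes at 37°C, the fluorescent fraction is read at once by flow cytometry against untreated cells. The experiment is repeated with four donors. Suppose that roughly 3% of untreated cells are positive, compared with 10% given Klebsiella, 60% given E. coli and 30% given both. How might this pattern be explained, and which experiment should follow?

Klebsiella alone provokes little oxidation, which could simply reflect poor recognition of an encapsulated organism without active complement. Poor recognition would nevertheless leave the response to E. coli near 60%. The fall to 30% indicates that Klebsiella interferes with that response.

Neutrophil death could mimic this, since the mixture doubles the load to 20 bacteria per cell and damaged cells lose rhodamine. However, roughly half of the would-be responders would have to die within 30 minutes. Washed laboratory E. coli and ST258 are not expected to be rapidly cytolytic at these doses, and death following phagocytosis generally takes hours. Killing is therefore an unlikely explanation, and a viability dye with cell counts can confirm this in the next run.

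Competition for contact or uptake is also possible, but the E. coli dose is unchanged, and ten poorly bound Klebsiella per cell are unlikely to obstruct half the response. A stimulus that needs no uptake would separate this from inhibition of the cell.

The likeliest reading is that ST258 both elicits a weak burst and suppresses the burst triggered by E. coli, although the mechanism remains open. The next experiment should hold E. coli constant and add live Klebsiella, an equal number of killed Klebsiella, or cell-free Klebsiella supernatant, with a parallel set stimulated by fMLP or PMA. Suppression by live bacteria alone would indicate an active process, suppression by killed bacteria a surface component such as capsule or lipopolysaccharide, and suppression by supernatant a released factor.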